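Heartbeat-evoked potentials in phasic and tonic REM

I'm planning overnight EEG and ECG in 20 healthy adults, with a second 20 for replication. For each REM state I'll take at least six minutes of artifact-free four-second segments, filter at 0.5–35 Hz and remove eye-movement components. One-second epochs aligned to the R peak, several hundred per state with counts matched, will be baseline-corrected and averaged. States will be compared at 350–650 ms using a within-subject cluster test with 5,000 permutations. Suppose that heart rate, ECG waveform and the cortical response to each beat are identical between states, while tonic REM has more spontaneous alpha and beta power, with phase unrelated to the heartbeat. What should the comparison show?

Your scalp signal contains the cortical response to each beat, the heart's electrical field and ongoing activity. Under your assumptions, the first two enter both states identically, including overlap from neighbouring beats, so they cancel on subtraction. The extra alpha and beta pass through your filter and into the epochs, so that is the part to follow.

Because their phase is unrelated to the R peak, they shrink on averaging, roughly with the square root of the epoch count. With 300 epochs, 10 µV of background leaves roughly 0.6 µV. That is comparable to a heartbeat-evoked effect, so an individual's tonic average may look noticeably more ripply. However, the residue has a random sign across participants and an expected value of zero. Baseline subtraction adds some noise without giving it a direction. Since you test signed voltage, the extra power does not become a mean difference, and the participants' difference waves remain symmetric about zero, as your permutation test requires.

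Eye-component removal could also take some cardiac or cortical signal with it. To create a difference, it would have to remove different amounts in each state. One decomposition per participant, applied to both states, treats identical signals identically, and leftover eye activity unrelated to the heartbeat averages away.

You should see essentially overlapping grand averages at 350–650 ms, with somewhat noisier tonic traces and no reliable cluster. A chance cluster will occur at about your nominal rate, 5% if that is your threshold, and is unlikely to recur in the second cohort.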